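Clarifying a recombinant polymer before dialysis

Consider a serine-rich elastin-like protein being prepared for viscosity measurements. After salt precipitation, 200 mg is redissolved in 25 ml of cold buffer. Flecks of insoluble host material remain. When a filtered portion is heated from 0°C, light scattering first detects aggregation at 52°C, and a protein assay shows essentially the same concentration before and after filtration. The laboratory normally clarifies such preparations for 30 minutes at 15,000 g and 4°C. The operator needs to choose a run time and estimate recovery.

Ordinary centrifugation sediments aggregates of an elastin-like protein while leaving its dissolved chains in the liquid. Recovery therefore depends on how close the sample is to the start of aggregation. Very hydrophobic constructs can begin to associate at about 4°C, and for these a long cold spin costs appreciably more product than a short one.

This polymer first aggregates at 52°C, nearly fifty degrees above the rotor setting. It will stay dissolved throughout the run, and the customary 30 minutes is appropriate. A briefer run would offer little gain in yield and less time for host material to settle.

Precool the rotor, balance the tubes, and centrifuge at 15,000 g and 4°C. Draw off the supernatant carefully and record its volume. For planning, expect close to the original 200 mg, less whatever remains in the liquid wetting the pellet and tube. To document the yield, compare the product bands in the input and supernatant on a gel, allowing for dilution and volume. The clarified solution can then go on to dialysis.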